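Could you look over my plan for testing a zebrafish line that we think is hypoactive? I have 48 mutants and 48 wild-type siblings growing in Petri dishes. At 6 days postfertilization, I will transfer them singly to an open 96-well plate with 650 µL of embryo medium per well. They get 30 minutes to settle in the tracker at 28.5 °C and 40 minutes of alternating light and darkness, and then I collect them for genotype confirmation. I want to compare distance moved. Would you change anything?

Go ahead with the open plate as planned.

Plate handling becomes a concern when larvae stay in the tracker for days. Water evaporates, salts concentrate, and each daily refill dilutes them suddenly and disturbs the fish. For those recordings, I would seal the plate with optical adhesive film and exclude wells with bubbles.

Your larvae spend only 70 minutes in the tracker. Concentration rises by a factor of 1/(1 − f), where f is the fraction of water lost, so even a 1% loss would add only about 1%. You also never refill. Film would have nothing to correct, and trapped air could cost you usable wells.

Fill every well equally from one batch of prewarmed medium, and intersperse the genotypes across the plate. Confirm against video that your detection threshold picks up real swimming in both lighting conditions. After the settling period, record with the box closed. Then compare distance per larva between genotypes, treating light and dark periods separately. If you repeat with another clutch, use the same time of day.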